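A step that keeps only what is anchored will skew any description of the whole. I have met this twice in my reading.

FALCON-Phase, which separates a genome's two parental copies, retains only the stretch of each alternative sequence that aligns to the main assembly. The ends it drops are probably where the copies differ structurally, so the output looks too uniform.

In infected leaf extracts, a spin treated as mere clearing can remove most of the pathogen protein recoverable with host vesicles. The probable reason is that the coat protein used as a handle remains on bigger, more easily pelleted compartments.

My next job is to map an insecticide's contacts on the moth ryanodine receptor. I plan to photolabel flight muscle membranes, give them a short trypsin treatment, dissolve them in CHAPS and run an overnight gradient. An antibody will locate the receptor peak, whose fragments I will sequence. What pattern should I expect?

My gradient is also a trimming step, with the upper fractions as the dropped ends or discarded pellet. I expect a normal-looking peak, but its map may overstate the firmly held regions. The mammalian receptor can sediment as usual while losing a large, heavily labeled fragment, probably destabilized by detergent. That is one precedent, so I can only suspect it in moths. My antibody would follow only pieces bearing its epitope.

I will therefore run all fractions and the pellet, from samples labeled with and without competitor. I can't simply restore everything, as one restores sequence ends, because some upper bands may be other labeled proteins. Each competable band needs sequencing. Before assigning contacts, I will also compare the peak with an unfractionated digest of labeled, purified receptor.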